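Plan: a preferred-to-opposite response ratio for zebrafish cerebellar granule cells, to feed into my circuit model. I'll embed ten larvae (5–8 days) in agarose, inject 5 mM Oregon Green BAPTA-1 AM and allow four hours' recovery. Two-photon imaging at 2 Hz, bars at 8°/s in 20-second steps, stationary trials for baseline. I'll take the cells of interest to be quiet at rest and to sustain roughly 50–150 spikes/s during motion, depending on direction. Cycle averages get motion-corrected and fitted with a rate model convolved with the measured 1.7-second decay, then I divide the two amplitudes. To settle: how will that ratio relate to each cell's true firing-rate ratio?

The ratio will be squeezed towards 1, badly understating direction selectivity, because the dye will be near saturation in both directions. With a 1.7-second decay, 50–150 spikes/s piles up the calcium from roughly 85–255 spikes. Even assuming only 10 nM per spike, that is about 0.9–2.6 µM, against a dissociation constant of roughly 0.2 µM. Occupancy would be around 80% and 93%, so a true threefold difference would read as roughly 1.2. Convolving with the decay accounts for timing but cannot undo this ceiling, and division doesn't cancel it. For the circuit model, I should use a low-affinity indicator calibrated against recorded spikes, or measure the rates with loose-patch recordings.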